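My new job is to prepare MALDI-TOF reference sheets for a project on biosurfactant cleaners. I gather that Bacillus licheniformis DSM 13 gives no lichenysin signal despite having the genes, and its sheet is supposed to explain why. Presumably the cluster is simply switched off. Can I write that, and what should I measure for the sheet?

I can state the observation firmly: DSM 13 shows no lichenysin by MALDI-TOF, whereas other members of its species do. A switched-off cluster is a plausible reason, but a trickle of product below the detection limit would leave the same empty spectrum. I should not give it the certainty I would give B. subtilis 168, where defective Sfp fails to activate the synthetases and so prevents surfactin production.

What the sheet needs is chemistry from this particular strain, with proof that the assay works. I will culture it next to an established lichenysin producer in tryptic soy medium at 30°C. Each flask gets sampled after one day and three days, with pellet extract and supernatant measured separately. The producer should show lichenysin in both, and I will check that assignment by fragmentation. Protein fingerprinting will verify the species of our DSM 13 stock.

Provided the producer is positive and DSM 13 is blank, I will write "cluster present, lichenysin not detected under these conditions", drop the claim about expression, and name the producer as the project's control.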